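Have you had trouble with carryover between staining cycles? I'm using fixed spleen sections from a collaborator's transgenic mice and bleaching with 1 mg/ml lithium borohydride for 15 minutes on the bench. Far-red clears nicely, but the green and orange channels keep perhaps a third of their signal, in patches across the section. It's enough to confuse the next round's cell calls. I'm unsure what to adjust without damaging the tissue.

My first suspicion is fluorescence from the tissue itself. Ask whether the mice carry GFP, YFP or tdTomato, which resist borohydride. YFP and red reporters may survive even boiling in citrate, though this varies between labs and needs checking in your line. Red pulp macrophages also autofluoresce in both channels.

Bleach and image an unstained section after any usual retrieval, ideally beside a wild-type one. Patches only in the transgenic indicate a reporter, so move your markers to other channels. Patches in both indicate autofluorescence, so subtract a registered post-bleach image each round and put weak markers in far-red.

If both are clean, bleaching is incomplete. Try two 15 minute treatments with freshly made solution, dislodging bubbles gently and washing between them, on a spare section first. Check your dyes too: Alexa Fluor 488 bleaches well, FITC is slower, and Alexa Fluor 594 is best saved for the last round. Alexa Fluor 555 can also resist, so move it last if it persists.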